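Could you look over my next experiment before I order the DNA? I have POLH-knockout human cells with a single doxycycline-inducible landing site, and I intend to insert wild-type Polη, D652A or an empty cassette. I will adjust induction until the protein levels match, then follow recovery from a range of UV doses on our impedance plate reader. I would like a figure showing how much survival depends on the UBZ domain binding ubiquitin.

UBZ point mutants can reach chromatin poorly and rescue far worse than Polη lacking the domain, so your design could inflate that dependence. Order residues 1–511 with a C-terminal nuclear localization signal too, plus a full-length control mutated in PIP2, the PCNA-binding box you would be deleting. Make PIP1/PIP3-mutated versions of both to uncover redundancy. Immunoblot everyone's chromatin fraction before and after irradiation, since the effect's size in your system is unknown. If D652A is depleted and trails the truncation, build your figure around truncation versus PIP2 control, acknowledging that regulatory sites are also lost.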